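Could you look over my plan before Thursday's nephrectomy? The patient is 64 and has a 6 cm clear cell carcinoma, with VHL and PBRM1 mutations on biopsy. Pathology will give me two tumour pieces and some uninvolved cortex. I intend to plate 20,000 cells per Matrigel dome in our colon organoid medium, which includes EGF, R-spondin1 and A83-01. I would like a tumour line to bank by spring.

Change the medium before you plate. Retain EGF at 50 ng/mL, but take out R-spondin1 and A83-01. Such cancers seldom need either, and both help any normal tubule cells in your pieces compete. The VHL mutation is no reason to cut EGF, since genotype predicts these requirements poorly.

Alongside, grow tumour and cortex in your full recipe and in versions lacking each factor in turn. At a fortnight, express counts relative to each tissue's full-recipe control, and adopt omissions that hurt only the cortex. Purity is not guaranteed, so check that the VHL mutant fraction holds before banking.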